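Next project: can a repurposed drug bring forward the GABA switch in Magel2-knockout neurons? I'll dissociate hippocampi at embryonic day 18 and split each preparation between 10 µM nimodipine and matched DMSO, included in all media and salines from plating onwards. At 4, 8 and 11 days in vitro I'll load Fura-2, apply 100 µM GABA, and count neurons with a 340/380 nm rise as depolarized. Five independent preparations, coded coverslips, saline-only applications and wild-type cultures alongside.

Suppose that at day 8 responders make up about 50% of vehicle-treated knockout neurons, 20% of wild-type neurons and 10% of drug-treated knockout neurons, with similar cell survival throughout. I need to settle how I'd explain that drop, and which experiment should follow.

Let's draw the chain between GABA and our signal. GABA opens GABA-A receptors, chloride leaves if its internal concentration is high, the membrane depolarizes, voltage-gated calcium channels open, and the Fura-2 ratio rises. In young hippocampal neurons, L-type channels carry much of that calcium. Nimodipine blocks those channels, and we have put it in every saline, including the one used for imaging.

Is the block large enough to matter? At 10 µM it should remove most L-type entry, so a neuron could depolarize exactly as before and still fall below our detection threshold. Other calcium channels could leave a few responders. That can readily account for the whole fall from 50% to 10%, including the undershoot of wild type. Normal survival, coded coverslips and saline applications would not reveal it. If anything, chronic block might delay the switch, because L-type signalling can promote KCC2 expression.

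We might also wonder whether the genotypes differ in their calcium channels. That would need to be a substantial difference to produce 50% against 20%, and we have no particular reason to expect it. It cannot explain the drug comparison, which uses cells from the same knockout preparation.

So we should explain the drop as most likely reflecting nimodipine blocking the readout, and we cannot claim an earlier switch. Next, we add nimodipine only during imaging to vehicle-grown day 8 knockout neurons, where I expect it to reproduce most of the drop within minutes. Alongside, we wash it out of chronically treated cultures and check recovery with a modest potassium depolarization, since this lipophilic drug can linger. To settle whether the switch has moved, we measure the GABA reversal potential relative to resting potential by gramicidin perforated patch in drug-free saline. Only a more negative reversal potential in treated knockouts would support earlier chloride maturation.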